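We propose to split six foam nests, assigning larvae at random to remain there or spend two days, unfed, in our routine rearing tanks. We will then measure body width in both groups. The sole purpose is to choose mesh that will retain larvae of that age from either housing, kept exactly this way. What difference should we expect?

One might fear that the biggest larvae will be picked for the tanks, but random assignment prevents that bias.

I also considered whether "unfed" conceals a supply. A purified enzyme can seem to need no fuel, probably because it carries some along unnoticed. Likewise, larvae in clean-looking water can fill their guts within two days while nest siblings remain full of yolk, so extra size may be wrongly attributed to yolk use.

That error requires a claim about where the size came from, and you make none. Your larvae may well swallow debris, but they will have the same opportunity in routine use, and mesh retains them whatever made them wide. Expect the tank larvae probably to be larger, by an amount you will have to measure. Proceed as written, and choose openings comfortably narrower than the smallest larvae in either group.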